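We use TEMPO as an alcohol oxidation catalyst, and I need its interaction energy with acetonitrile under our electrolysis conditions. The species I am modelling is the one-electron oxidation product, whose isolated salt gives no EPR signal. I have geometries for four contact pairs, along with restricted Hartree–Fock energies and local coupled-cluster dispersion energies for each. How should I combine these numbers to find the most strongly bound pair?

The missing EPR signal fits the oxoammonium cation, which is closed-shell, as is acetonitrile. Your restricted energies are therefore the right ones.

Neutral TEMPO would be different. For a radical, Hartree–Fock plus London dispersion (HFLD) needs restricted orbitals only for dispersion, and the reference energy should be unrestricted unless you find strong spin contamination. Oxidation has removed that unpaired electron.

Proceed normally by subtracting both counterpoise-corrected fragment energies from each pair's restricted Hartree–Fock energy and adding its dispersion term. The most negative total identifies the most strongly bound pair.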